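Serum starvation is meant to lower background so that receptor activation stands out. However, it can also deplete a growth factor that cells make for themselves, which probably explains why their self-stimulation vanishes. They then seem never to have had it.

Slicing a pancreas is meant to make its insulin release measurable. Yet slices tested that day answer glucose more weakly than those rested overnight, probably owing to the stress of cutting. Each preparation seems to suppress some of the function it was supposed to reveal.

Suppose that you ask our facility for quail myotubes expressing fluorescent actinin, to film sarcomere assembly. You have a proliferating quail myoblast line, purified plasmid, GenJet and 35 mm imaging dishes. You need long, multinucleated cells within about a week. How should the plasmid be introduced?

Delivery will fall shortly before the cells must fuse, so it could suppress fusion as starvation seems to suppress signalling and slicing seems to suppress secretion. You might lose the films and blame the actinin. Although slices recover with rest, we don't know that waiting rescues myoblasts, so we would reduce the disturbance itself.

In mouse C2C12 cells, the manufacturer's method of transfecting trypsinized cells in suspension gives few myotubes and weak expression, probably through stress. Quail cells may differ, so compare fusion and fluorescence in suspension-transfected, attached and untransfected pilot dishes.

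We suggest attached cells, about 95% confluent, as your first choice. Allow 2 µg plasmid and 8 µL GenJet 15 minutes in 200 µL serum-free DMEM. Add this to the monolayer under a further 200 µL, and incubate for 20 minutes at 37°C. Top up with 2 mL growth medium, and change to differentiation medium after 3.5 hours.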